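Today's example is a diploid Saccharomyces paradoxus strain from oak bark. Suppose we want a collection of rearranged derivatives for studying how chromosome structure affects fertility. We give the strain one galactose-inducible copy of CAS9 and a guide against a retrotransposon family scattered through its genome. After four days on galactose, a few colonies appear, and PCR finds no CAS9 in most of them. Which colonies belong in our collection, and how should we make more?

Keep and sequence the colonies, including those without CAS9. They look like cells that were never cut, but cutting probably removed the gene, through chromosome loss or loss of heterozygosity. A cell collects a few changes, loses its nuclease and stops changing, while neighbors that keep cutting mostly die. So expect about three alterations per survivor, excluding aneuploidy, much as after brief induction. To make more, give two to four hours of galactose, then glucose, which should spare most cells. The evidence is narrow, so check that yield by sequencing a pilot in this species.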